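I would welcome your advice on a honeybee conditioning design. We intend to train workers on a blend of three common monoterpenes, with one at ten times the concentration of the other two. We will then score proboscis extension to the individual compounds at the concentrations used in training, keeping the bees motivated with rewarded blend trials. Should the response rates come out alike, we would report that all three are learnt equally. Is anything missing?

That report could declare equal learning where training had favoured one compound. For limonene, myrcene and β-pinene in hexane, one at 1:10 and two at 1:100, the concentrated component is learnt best. It stands alone beside the blend at 1:1000, tested first, while the others join it in later tests at training strength.

Here is my plan.

1. Present every compound unrewarded at the same low concentration before any stronger test. Use 1:1000 if yours is the blend above.
2. Establish with other workers that each is learnable and discriminable at that level.
3. Retain bees that never miss the blend, and run McNemar comparisons against it at 0.05/3. Claim unequal learning only if the compounds also differ from each other.

If your compounds or solvent differ, I would expect the dilute round to help, but a pilot could persuade me otherwise. Reward two groups of about 30 equally and test one weak, one at training strength, in random odorant order. Should the weak test reveal nothing extra, drop it. Otherwise, lead with it.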